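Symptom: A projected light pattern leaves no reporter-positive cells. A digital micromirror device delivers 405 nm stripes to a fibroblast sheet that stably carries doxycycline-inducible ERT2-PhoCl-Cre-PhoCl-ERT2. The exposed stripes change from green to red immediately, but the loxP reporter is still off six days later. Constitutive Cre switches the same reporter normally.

Suspect the construct before the projector. Red fluorescence shows photoconversion, which can occur without recombination when Cre is caged at both ends, possibly because both tethers must break.

Reclone as Cre-PhoCl-ERT2-ERT2, leaving the N-terminus of full-length Cre unfused. A single break now removes both retention domains. Keep the second ERT2, since one alone is very leaky. Restrain the remaining background with the lowest useful doxycycline dose, washed out after 24 hours, just before patterning. Support for this fix is limited, so confirm that the reporter switches more within stripes than between them.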